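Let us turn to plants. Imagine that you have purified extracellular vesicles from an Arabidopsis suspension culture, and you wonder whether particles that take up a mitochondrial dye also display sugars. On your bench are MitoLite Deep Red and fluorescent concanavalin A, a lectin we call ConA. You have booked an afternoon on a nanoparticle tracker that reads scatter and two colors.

You will be tempted to pipette both reagents in at once. Why should a sugar-binding protein bother a mitochondrial dye? Yet with this pair, the MitoLite population can all but vanish, and you would wrongly decide that nothing carries both labels. ConA might block access or quench the fluorescence. We do not know.

So stagger them. MitoLite goes in first, at room temperature and away from light. An hour is a sensible guess. ConA follows with no wash, and after roughly two hours altogether you dilute and measure.

How will you know it worked? Prepare a tube with each dye by itself, at the same concentration, volume and exposure. In every tube, work out what proportion of scatter particles fluoresce. Now divide the two-dye proportion by the one-dye proportion, color by color. That is retention, and you want it near one. If it drops by more than your replicates vary, delay the lectin further or use less.

The evidence here is slim and may not extend to plants, so include an all-at-once tube and see for yourself.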